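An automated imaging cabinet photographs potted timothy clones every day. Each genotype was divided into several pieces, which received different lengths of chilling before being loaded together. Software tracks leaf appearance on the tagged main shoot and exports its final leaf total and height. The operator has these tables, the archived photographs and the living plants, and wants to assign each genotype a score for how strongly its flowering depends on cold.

Begin with what produces a leaf total. An apex initiates leaves until it turns floral, so approximately:

Final leaves = leaves already initiated + average initiation rate × time until initiation ends.

The total tracks flowering time only if rates are comparable and flowering is what ends leaf production. An unchilled timothy shoot may instead slow down, stall or lose growth to side tillers, although the mechanism is uncertain. Half the rate for twice the time gives the same total. Equal totals therefore cannot exclude a cold response. Height is also ambiguous, because stems can elongate beneath vegetative apices.

It follows that flowering must be observed directly. Extract heading dates over about 100 days, retaining plants that never head. Score main and side tillers separately as vegetative, elongating or generative, dissecting uncertain tips. Heading only after chilling means cold-requiring, earlier or fuller heading means facultative, and equally prompt, complete heading means unresponsive.

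Finally, daylength can substitute for cold: northern types needing chilling at 16 hours may head without it at 20. Test at 16 hours and attach the photoperiod to every score.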